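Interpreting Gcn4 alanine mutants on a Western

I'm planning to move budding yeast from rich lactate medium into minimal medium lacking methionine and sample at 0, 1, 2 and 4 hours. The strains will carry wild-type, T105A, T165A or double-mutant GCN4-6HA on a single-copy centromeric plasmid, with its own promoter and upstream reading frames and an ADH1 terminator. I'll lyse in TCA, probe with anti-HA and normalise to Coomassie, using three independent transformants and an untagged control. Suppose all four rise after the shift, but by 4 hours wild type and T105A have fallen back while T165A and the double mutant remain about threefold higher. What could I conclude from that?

My first question is whether the plasmid could produce this pattern. A centromeric vector averages roughly one to a few copies, and the native promoter and upstream reading frames preserve translational control. That modest dosage is unlikely to saturate degradation, especially since wild type still falls. All four constructs share the vector, tag and terminator, so copy number would need to be threefold higher specifically in both T165A-containing strains across independent transformants. I find that unlikely, and it should also show at earlier times.

Next I compare rates. Gcn4 normally turns over in minutes, or tens of minutes when stabilised, whereas I sample over hours. Each band therefore approximates the current balance of synthesis and destruction. Threefold more protein could mean threefold slower degradation or more sustained synthesis. I favour degradation, because T165 phosphorylation by Pho85 is an established signal for SCF-Cdc4 recognition, and the translational control sequences are unchanged.

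I could conclude that T165 is needed for the normal late decline in Gcn4, while T105 is dispensable and adds no detectable effect in the double mutant. Neither is required for the initial rise. Impaired phosphorylation-dependent turnover is the likeliest explanation, though claiming a longer half-life would require a pulse-chase during the decline, sampled over minutes.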